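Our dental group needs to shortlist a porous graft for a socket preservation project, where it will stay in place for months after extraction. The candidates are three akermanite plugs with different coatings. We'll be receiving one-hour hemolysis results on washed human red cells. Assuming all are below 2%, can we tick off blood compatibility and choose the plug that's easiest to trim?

Those numbers would not establish a tie. Akermanite that passes at an hour can rupture up to roughly a third of the cells within a day in vitro, and the coating makes a large difference.

Have each plug tested at 1 and 24 hours in separate, equally loaded triplicates. Require scaffold blanks and untreated and water-lysed controls for each duration, with blank-corrected readings scaled so that those controls represent 0% and 100%. Record both times, shortlist on the 24-hour results, and use ease of trimming to choose between plugs that remain comparably low.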